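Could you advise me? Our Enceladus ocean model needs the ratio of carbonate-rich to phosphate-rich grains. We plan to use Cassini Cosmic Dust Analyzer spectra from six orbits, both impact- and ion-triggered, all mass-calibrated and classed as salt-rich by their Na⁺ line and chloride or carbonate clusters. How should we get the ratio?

Your candidates have all passed an entrance test written for the commonest kinds. Such tests tend to shed genuine members that lack the usual traits. Plant geneticists who reject every short regulatory sequence found fused to its neighbouring protein lose real regulators, because some are naturally spliced that way.

Here, a recording triggered by arriving Na⁺ omits that line. Carbonate-rich grains still qualify through their clusters, but phosphate-rich grains lack those and apparently drop out. The evidence is thin, but a raw ratio would probably leave your ocean too poor in phosphate.

Compare the subtypes only among impact-triggered spectra, about 36% of the salt-rich class, or phosphate's share will probably be nearly threefold too low. Read each trigger mode from the metadata and recount both subtypes, since scaling the raw ratio is only a rough substitute. State that you assume both trigger on impact equally readily.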